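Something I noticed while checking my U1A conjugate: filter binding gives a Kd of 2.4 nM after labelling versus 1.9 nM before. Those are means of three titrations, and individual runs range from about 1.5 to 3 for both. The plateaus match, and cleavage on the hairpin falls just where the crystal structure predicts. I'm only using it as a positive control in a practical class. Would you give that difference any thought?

No, I wouldn't. A 0.5 nM difference is well inside your twofold spread between runs, which is normal for filter binding. The matching plateaus and correctly placed cleavage show that the conjugate does everything you need from a positive control.

For the class, keep the conditions that gave you that cleavage pattern and quote the Kd as about 2 nM before and after labelling. Freeze single-use aliquots, and make the ascorbate and peroxide fresh on the day.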